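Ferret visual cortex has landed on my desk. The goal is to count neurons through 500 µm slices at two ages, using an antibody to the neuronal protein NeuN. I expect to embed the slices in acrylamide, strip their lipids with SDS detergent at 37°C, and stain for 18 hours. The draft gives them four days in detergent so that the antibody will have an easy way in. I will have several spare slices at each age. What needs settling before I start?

Those four days need testing. In 500 µm mouse cortex prepared this way, an 18-hour NeuN stain penetrates less after three days in SDS than after two. If ferret behaves likewise, I would miss central neurons. Labs get differing results, so my own slices must decide.

At each age, I'll clear matched spares for one, two, three and four days, wash equally, and stain for 18 hours. From full-thickness stacks at fixed settings, I'll compare background-subtracted brightness and the depth where it halves from its peak. I need both, since feeble binding can look like even penetration.

My benchmate asks, "What would the detergent be doing, and does your plan hinge on that?"

The cause is unsettled. Clearing might damage the sites the antibody binds, or it might slow the antibody's entry. The comparison picks a usable time either way. I'll keep four days if it does no worse, and otherwise adopt the best shorter time that leaves the center visible at both ages.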